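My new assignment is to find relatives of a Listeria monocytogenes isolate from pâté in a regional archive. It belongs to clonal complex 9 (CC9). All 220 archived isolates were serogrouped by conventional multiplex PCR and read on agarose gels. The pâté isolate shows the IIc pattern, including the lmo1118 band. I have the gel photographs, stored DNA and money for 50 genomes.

The tempting move is to pull only the IIc lanes. But that pattern depends on lmo1118, which members of one clone can lose, so a true match could read as IIa. A missing band cannot justify exclusion.

I will test the IIa isolates by qPCR for other common complexes, setting Ct cutoffs just above the early true positives after running known positives and negatives at matched input. Only clear assignments get dropped. I will confirm the species of the rest, sequence them with a spread of IIc isolates, and compare whole genomes.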